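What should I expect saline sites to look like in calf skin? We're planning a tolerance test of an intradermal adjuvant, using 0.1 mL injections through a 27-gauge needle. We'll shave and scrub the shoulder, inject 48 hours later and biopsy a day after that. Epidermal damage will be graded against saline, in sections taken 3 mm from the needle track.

**Best answer:** Most people would warn you about the puncture wound, but your sections avoid the track. Think instead about what is done to the entire area, since you have no sample that escapes it.

A baseline can be altered by the very steps that make an experiment possible, leaving less room for the treatment to show. Fungal geneticists meet this when they put a gene under an off switch. The strain can grow normally yet be partly defective before the switch is thrown, so throwing it reveals only part of the gene's role.

Your prepared shoulder is like that strain: outwardly healthy, possibly already damaged. Grading against it could understate the adjuvant's harm.

So don't count on intact epidermis. Horse skin can show focal microscopic ulcers, with mainly lymphocytic inflammation around vessels, days after shaving and antiseptic scrubbing, even when it looks fine. Calves may differ, so first biopsy untouched and prepared, uninjected skin at your 72-hour interval, and score each layer blind. If preparation alone causes ulcers, expect them at saline sites, and don't read a matching adjuvant score as proof of tolerance.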